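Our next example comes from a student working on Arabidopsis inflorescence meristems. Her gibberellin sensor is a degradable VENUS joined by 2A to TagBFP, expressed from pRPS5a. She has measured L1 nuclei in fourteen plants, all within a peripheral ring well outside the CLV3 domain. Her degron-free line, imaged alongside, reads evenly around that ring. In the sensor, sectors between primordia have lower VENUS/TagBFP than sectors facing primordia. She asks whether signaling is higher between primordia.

Now, when would we hesitate to read a low ratio as high signaling? We would hesitate if she were comparing the center with the periphery. This promoter and fluorophore pair gives a lower ratio at the meristem center even without a degron, so stem cells can look more responsive than they are. For that comparison, you have to account for the dip using a nondegradable line.

But look at where her nuclei are. Every one is in the periphery, and her control is flat across the sectors she is comparing. The central dip never enters her numbers, and dividing by a flat baseline would change nothing. She can read the sensor in the ordinary way.

So she calculates R, which is VENUS divided by TagBFP, for each nucleus, staying within the L1 and using images taken with the same settings. She aligns the meristems by primordium position and assigns sectors from the anatomy, so that the ratios themselves don't decide which group a nucleus joins.

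Next, for each plant, she divides the median R between primordia by the median R in the sectors facing them. That gives her fourteen numbers. She averages them and bootstraps the plants to get a confidence interval. Why plants? Nuclei from one meristem are not independent replicates. If the interval sits convincingly below one, she concludes that signaling is higher between primordia.

For her figure, she plots a constant minus R, choosing one value above all her ratios, say three, so that larger values mean more signaling. She also makes the routine check that gibberellin treatment brings the sensor ratio down while the control stays put.

Finally, she words the result as signaling, because degradation depends on receptors as well as on hormone concentration. With that, her uncorrected ratios answer her question.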